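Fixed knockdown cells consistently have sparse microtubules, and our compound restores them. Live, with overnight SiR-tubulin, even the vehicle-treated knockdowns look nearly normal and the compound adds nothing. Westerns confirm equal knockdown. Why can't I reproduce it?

My best bet is that SiR-tubulin is rescuing the knockdown itself. It is derived from docetaxel and can stabilise microtubules, especially overnight, leaving your compound nothing to restore. A sensitised knockdown may respond even at doses that leave control cells looking normal.

The quickest test is to treat control and knockdown cells with vehicle or compound, each with and without overnight SiR-tubulin. Image the labelled cells live, then fix everything and stain with your usual tubulin antibody. The outcomes separate three causes, in order of likelihood:

1. If probe-treated knockdowns also look normal after fixation, while unlabelled ones remain sparse, the labelling is responsible. Try 20 to 50 nM for one to two hours at the end of treatment, and confirm by staining that the phenotype survives. If you add verapamil, omit it or test it alone, since blocking efflux can raise the levels of both the probe and your compound.
2. If the same cells look normal live but sparse after fixation, the knockdown may make microtubules fragile during processing, with your compound protecting them. Avoid cold washes and pre-extraction, and fix at 37°C with 3% formaldehyde plus 0.1% glutaraldehyde in PHEM buffer, then quench with borohydride. If the phenotype disappears, follow up with a controlled cold or nocodazole challenge to measure stability.
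3. If even the unlabelled knockdowns now look normal, something else differs in the live setup. Match the dish coating, medium, cell density and time since knockdown to your fixed experiments.

For further live work, I'd switch to low-level fluorescent tubulin, ideally endogenously tagged, or EB3-GFP if you want growth rates and nucleation. Check that either reporter preserves the phenotype. If neither does, a fixed time course will still show how quickly the rescue happens.

Include a few nanomolar paclitaxel as an extra arm in the test. If it mimics both the probe and your compound, that suggests modest stabilisation is enough to correct the defect.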